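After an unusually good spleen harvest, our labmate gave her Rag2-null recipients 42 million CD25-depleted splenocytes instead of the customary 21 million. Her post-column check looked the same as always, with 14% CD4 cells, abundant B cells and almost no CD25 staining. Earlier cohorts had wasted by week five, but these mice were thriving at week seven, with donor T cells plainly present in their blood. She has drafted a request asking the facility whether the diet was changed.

Healthy recipients like these can arise when regulatory T cells are rebuilt from a large graft. Doubling took her from about 3 million to 6 million conventional CD4 cells, enough to establish protection with help from B cells and the CD25-negative Foxp3+ cells that columns miss. Identical flow percentages conceal that change. Before blaming the diet, she should split one preparation into 21 million and 42 million doses and score colons at four weeks, since the threshold is not firmly established. For routine induction, she should return to 21 million.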